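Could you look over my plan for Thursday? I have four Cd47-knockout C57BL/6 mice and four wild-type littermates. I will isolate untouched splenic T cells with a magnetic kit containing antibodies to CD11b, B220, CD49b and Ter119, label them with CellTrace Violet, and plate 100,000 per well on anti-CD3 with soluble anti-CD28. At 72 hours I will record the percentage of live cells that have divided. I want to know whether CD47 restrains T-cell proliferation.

Add CD3, CD4, CD8 and NK1.1 staining for both genotypes, before labeling and again at harvest. Your kit misses immature NK cells lacking CD49b, CD11b and B220, and knockout spleens hold more of them. They divide in these cultures, especially knockout ones, so your live gate could credit their growth to T cells.

1. Fc-block a sample of every preparation and stain with that panel plus a viability dye. Set the NK gate on unfractionated spleen. DX5 cannot detect the escaping cells.
2. Report CD3+, CD4+, CD8+, CD3−CD4−CD8− and CD3−CD4−CD8−NK1.1+ cells as percentages of live singlets.
3. If carryover differs, consider adding anti-NK1.1 to both depletions, then recheck purity. This also removes NKT cells and spares NK1.1-negative precursors.
4. Plate 100,000 divided by the CD3+ fraction, which means 125,000 cells at 80% purity.
5. At 72 hours, read dilution within NK1.1-negative CD4+ and CD8+ cells, because activation lowers surface CD3.

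The size of the bias is not established, so compare gated and ungated results and confirm any genotype difference with purer cells.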